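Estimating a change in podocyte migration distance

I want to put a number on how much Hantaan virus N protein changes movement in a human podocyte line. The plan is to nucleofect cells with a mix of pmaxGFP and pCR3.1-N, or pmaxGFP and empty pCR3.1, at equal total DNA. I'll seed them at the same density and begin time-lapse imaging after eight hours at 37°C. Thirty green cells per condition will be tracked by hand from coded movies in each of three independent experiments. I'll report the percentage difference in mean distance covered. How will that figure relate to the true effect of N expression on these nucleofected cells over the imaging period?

GFP marks cells that received pmaxGFP, while N is on a separate plasmid, so the main question is whether green cells also express N. Any that do not will behave like controls and pull the difference towards zero. However, nucleofection delivers many copies from a premixed solution into each successfully transfected cell, so most green cells should receive both plasmids. As a rough illustration, if 90% express N, a true 30% reduction would appear as 27%. That gap is probably smaller than the variation between your experiments.

Eight hours is also a reasonable start, because nucleofection brings DNA rapidly to the nucleus and protein usually appears within a few hours. N may continue accumulating during the movie, but that is part of its effect over the period you have chosen.

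Both groups share the electrical pulse, GFP, total DNA and seeding density, and coding the movies guards against biased tracking. Calculate the percentage difference within each experiment, using equal tracking durations, then report the mean and spread of those three values. The experiments are your replicates, and thirty cells per condition will leave appreciable sampling noise.

Your figure should be a fair estimate of the true effect of N in these cells over the imaging period, at most slightly understated through incomplete co-expression, with its precision limited mainly by cell-to-cell and experimental variation.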